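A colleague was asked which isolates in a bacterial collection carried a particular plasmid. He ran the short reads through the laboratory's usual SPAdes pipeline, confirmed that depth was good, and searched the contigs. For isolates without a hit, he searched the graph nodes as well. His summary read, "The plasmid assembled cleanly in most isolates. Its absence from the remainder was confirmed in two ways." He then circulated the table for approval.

Review: The two confirmations amount to one. SPAdes derives its contigs from the simplified graph, and a plasmid removed along the way leaves no trace in either, even if the reads hold all of it. Good depth and clean recovery elsewhere do not protect an individual sample. For now, the table supports only "not detected in the assembly" and a minimum prevalence.

Before approval, he should map each negative isolate's trimmed reads against a joint reference of its contigs and the plasmid. The table needs two more columns, giving the proportion of plasmid bases covered and the ratio of median plasmid depth to median chromosomal depth. The accuracy of this check is not established, so verified positive and negative isolates should set the cutoffs.

An isolate covered almost end to end at a depth typical of carriers becomes positive, whereas one covered only across transposons does not. He should also attempt a plasmidSPAdes assembly, without treating failure as absence, and test borderline samples by PCR on the original extracts.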